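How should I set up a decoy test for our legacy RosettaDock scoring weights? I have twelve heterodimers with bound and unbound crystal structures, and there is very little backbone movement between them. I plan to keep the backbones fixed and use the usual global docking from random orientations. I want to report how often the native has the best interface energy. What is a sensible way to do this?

Get your competitors from a stronger search before counting any native as a winner. Random starts can barely sample wrong funnels that lie below the native, making bad weights look good.

Use the complete ReplicaDock protocol, or generate 54,000 ZDOCK poses and keep the top 36,000. ZDOCK searches far more cheaply but reveals slightly fewer funnels. Refine the competitors and the superimposed unbound monomers identically. Either search can miss basins, so call passes provisional. Fail any target where a clearly deeper wrong funnel survives bound backbones and equal refinement effort.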